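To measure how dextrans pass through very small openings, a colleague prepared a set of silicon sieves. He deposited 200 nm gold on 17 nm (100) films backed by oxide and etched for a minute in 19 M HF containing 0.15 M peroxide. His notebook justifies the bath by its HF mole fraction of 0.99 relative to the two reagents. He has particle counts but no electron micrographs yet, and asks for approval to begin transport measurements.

A gold particle on ultrathin silicon can etch along the film as well as through it. At 0.15 M peroxide, large particles tend to stay on the silicon and carve slits under 10 nm wide and up to several micrometers long. The likely explanation is that oxide blocks the way down while ample oxidant keeps the reaction going. An HF fraction above 0.7 is a guide for bulk wafers and cannot guarantee roundness here. Since slits would distort the dextran fluxes, I recommend remaking the sieves as follows.

1. Reduce the peroxide to about 20 mM while holding HF at 19 M. This is the essential correction. Use a fresh mixture of 160 volumes of water, 320 of 49% HF and one of 30% H2O2.

2. Retain the 200 nm gold and count it in dark field. When particle diameter exceeds 1.1 times film thickness, the gold detaches in this bath, leaving 4–5 nm pores. At ratios of 0.8–1.1 it may lodge, and below 0.8 it sinks through, leaving holes about 1.1 times its diameter.

3. Shield exposed backside oxide and etch each small chip with 10–20 µL for about 60 seconds. Follow full HF precautions, as a little on the skin can be lethal.

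4. Inspect one chip by SEM, starting with views several micrometers across. Should slits remain, halve the peroxide alone and try again.

5. Examine the oxide undercuts by differential interference contrast microscopy. Round through-pores give circles, usually 200–300 nm across. Rely on these, because even a good bath leaves occasional surface tracks.

6. Count undercuts to obtain the pore number, and use TEM for diameters.

Support for this peroxide level is qualitative and specific to 200 nm gold on 18 nm silicon, so he should finish inspecting that first chip before etching the rest. Different doping, another catalyst or weaker HF would require recalibration.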